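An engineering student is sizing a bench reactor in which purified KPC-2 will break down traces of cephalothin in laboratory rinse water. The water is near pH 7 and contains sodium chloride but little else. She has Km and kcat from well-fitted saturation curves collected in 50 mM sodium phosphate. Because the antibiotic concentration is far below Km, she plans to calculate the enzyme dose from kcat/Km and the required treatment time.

**1. Will her calculated dose be right?**

It will probably be severalfold too high. Phosphate inhibits KPC-2 competitively (Ki near 7 mM), multiplying Km by about 1 + 50/7 and depressing kcat/Km. Her rinse water lacks this competitor.

**2. What should she measure instead?**

She should repeat the kinetics in 10 mM HEPES with 150 mM NaCl at pH 7.0, then verify the rate at her water's salinity.

**3. How can she confirm the interference?**

She can vary phosphate from 10 to 100 mM, fixing pH and equalizing ionic strength with NaCl. Km should increase while kcat barely moves.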